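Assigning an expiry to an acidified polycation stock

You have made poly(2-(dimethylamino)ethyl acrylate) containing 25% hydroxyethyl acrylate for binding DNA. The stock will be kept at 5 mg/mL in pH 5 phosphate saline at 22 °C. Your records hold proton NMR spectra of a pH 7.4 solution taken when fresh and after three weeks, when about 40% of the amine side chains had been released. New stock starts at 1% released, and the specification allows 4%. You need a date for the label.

Records like these arise because the side-chain esters hydrolyse to free dimethylaminoethanol, quickly for about a day and then more slowly. A three-week endpoint blends both phases and understates early loss. Dividing that average rate by 250, following the drop in hydroxide between pH 7.4 and 5, makes matters much worse and predicts nearly a year of storage.

Expect days instead. Moving to pH 5 slows this polymer only about six- or sevenfold at first and about twentyfold later. Neighbouring amino groups probably give the esters an environment unlike the bulk solution, although this is unproven.

1. Convert the allowed loss L to a budget, B = −ln(1 − L), and subtract the starting loss on the same scale. Here B = 0.041 − 0.010 = 0.031.
2. Set a provisional limit of B/k1, using the initial rate constant at the storage pH. A starting estimate at pH 5 and 22 °C is 0.016 per day, which gives just under two days.
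3. To support anything longer, measure the released fraction x by proton NMR in the actual formulation. Sample immediately, several times on the first day, and daily for at least a week.
4. Check pH at each sampling, because the polymer can overwhelm a weak buffer. Prefer phosphate or citrate–phosphate to acetate.
5. Plot −ln(1 − x) against time. Fit an early slope k1 and a later slope k2, choosing the breakpoint t1 from the data.
6. If B ≤ k1·t1, the limit is B/k1. Otherwise it is t1 + (B − k1·t1)/k2. Use upper confidence bounds for both rates.
7. Age a separate batch to that date and confirm that it passes.

The starting estimate comes from a narrow set of conditions in deuterated buffer. Remeasure if you change the temperature, add charged comonomers or store the polymer already bound to DNA.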